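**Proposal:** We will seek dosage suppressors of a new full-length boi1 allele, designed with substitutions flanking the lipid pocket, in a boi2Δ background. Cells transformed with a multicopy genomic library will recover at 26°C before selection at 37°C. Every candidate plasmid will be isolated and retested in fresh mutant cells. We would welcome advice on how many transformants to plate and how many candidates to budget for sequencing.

**Review:** Spontaneous revertants are the familiar nuisance, but retesting each plasmid in fresh cells will exclude them.

Both numbers depend on the parent failing under selection, and the proposal takes this for granted because the condition is extreme. Extreme conditions also provoke physiological responses, which can themselves act as suppressors.

In this case heat elevates PI(4,5)P2, and extra ligand may sustain a compromised pocket without any library gene. The plates could fill with background colonies, inflating the candidate list, or the allele could be abandoned as having no conditional phenotype.

Several related Boi1 alleles are more tightly restricted at 35°C than at 37°C, where they grow fairly well, although the lipid's role is unconfirmed. Please establish this allele's profile before fixing either number. Spot the mutant carrying empty library vector, next to wild type, at verified temperatures of 26, 30, 35 and 37°C for two days, and reproduce any recovery at the hot end. Select where the mutant grows least. Then plate an empty-vector pilot there at the intended density, and use its background count, together with the library's size, to set the plating scale and sequencing budget.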